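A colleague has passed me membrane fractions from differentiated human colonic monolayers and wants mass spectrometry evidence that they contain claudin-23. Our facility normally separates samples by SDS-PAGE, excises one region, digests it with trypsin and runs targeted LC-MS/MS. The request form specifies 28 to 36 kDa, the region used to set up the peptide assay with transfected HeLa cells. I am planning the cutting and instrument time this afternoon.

A quick report of "not detected" could be wrong simply because I had thrown away the gel containing the protein. Excising one slice makes the same assumption as trimming an immunoblot. Native claudin-23 from colonic cells can travel at around 130 kDa, apparently still assembled despite the SDS. The HeLa material validates my peptide assay without telling me where to cut these samples.

I will divide the full lane, roughly 15 to 250 kDa, into consecutive slices and assay each one. I will also request two independent knockdowns and a non-silencing control, grown to the same differentiation state, and slice them identically. Plotting peptide signal against slice position should show where the protein travels, and a fall in both knockdowns will confirm the assignment. Only then will I narrow the window for routine runs.

The high position has limited support and might depend on extraction or heating, so cutting only at 130 kDa would also be a gamble. I will record those conditions and make no claim about the complex's composition.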